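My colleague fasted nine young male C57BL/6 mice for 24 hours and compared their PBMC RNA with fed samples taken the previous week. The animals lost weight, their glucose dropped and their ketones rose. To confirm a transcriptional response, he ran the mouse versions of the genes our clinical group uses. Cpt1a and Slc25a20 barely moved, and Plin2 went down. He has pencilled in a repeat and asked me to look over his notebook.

He should hold off on repeating it. Those PPARα targets rise in human PBMCs, but his pattern is what a successful day-long mouse fast can produce. The informative test is whether falling insulin has suppressed the SREBP-1 pathway. He should run Srebf1, Insig1 and Scd1 on the existing cDNA and compare each animal's reference-normalized expression with its fed value. If all three decrease across the group, the samples stand. Experience elsewhere is mixed, so he should verify that decrease in his own mice, starting with whether the fed signals are comfortably measurable.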